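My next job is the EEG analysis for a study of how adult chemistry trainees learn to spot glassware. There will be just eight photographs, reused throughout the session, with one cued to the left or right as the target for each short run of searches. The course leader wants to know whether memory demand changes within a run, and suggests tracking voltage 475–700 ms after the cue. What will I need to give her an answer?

Above all, I need to judge demand from speed, errors and contralateral delay activity (CDA). When adults get a new photographed target each run, late voltage becomes less negative over repeats while all three fall, so equating higher voltage with more load is unsafe.

Whether a small reused pool behaves that way is unsettled, so I'll inspect polarity and scalp maps without assuming a direction. I'll score 200–250, 350–450 and 475–700 ms separately, describe the last as a voltage change, and answer her from the within-run trends in behaviour and CDA.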